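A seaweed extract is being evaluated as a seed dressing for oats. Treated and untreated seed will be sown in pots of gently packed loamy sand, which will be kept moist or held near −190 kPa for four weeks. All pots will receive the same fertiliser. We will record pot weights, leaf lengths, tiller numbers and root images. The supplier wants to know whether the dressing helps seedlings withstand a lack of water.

The dry pots will probably also be hard pots. Despite gentle packing, loamy sand can rise from about 0.3 to 1 MPa resistance near this matric potential, and 0.75 MPa curbs leaf length and tillering in amply watered wheat. Any benefit could therefore reflect an altered response to root impedance. The evidence is indirect and comes from wheat, so we will check it in oats.

We will first probe wet and dry pots with a 2 mm, 30° cone and relate resistance and matric potential to water content. Thicker roots in dry pots will be treated as a sign of impedance.

The main comparison will use dressed and undressed seed in sand columns standing in nutrient solution, with the water table 30 cm down. Columns will carry either about 17 kg on a 14 cm disc or a foam dummy, giving roughly 0.75 or 0.2 MPa.

If the dressing improves stressed-to-control leaf length ratios similarly in columns and pots, we will report probable relief from impedance. A benefit confined to drying pots would be more consistent with the supplier's claim.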